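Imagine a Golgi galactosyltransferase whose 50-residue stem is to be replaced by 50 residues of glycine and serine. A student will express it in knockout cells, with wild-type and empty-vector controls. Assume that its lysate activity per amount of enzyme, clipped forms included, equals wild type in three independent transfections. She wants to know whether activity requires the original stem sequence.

When can such a swap give a false impression? It can when the replacement loses activity and the sequence gets the blame. Overexpressed human FUT8, for example, is about half as active with an equal-count linker but fully active with a roughly half-length one.

Does this student need more lengths? She does not, because her replacement already equals wild type, leaving no deficit to explain.

What should she conclude? One reproducible, complete rescue is sufficient. She should keep her construct and state that activity does not require the original sequence under these conditions.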